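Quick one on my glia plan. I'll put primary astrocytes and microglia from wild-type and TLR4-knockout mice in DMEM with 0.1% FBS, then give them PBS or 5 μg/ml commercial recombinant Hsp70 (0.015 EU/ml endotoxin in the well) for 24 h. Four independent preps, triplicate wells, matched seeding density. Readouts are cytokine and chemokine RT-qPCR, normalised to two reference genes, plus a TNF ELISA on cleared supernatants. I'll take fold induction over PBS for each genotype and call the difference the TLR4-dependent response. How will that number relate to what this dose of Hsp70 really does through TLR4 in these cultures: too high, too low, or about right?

The knockout removes responses to both Hsp70 and any LPS that came with it, so endotoxin would count towards your difference if there were enough to act. At roughly 10 EU per ng, though, 0.015 EU/ml is only about 1.5 pg/ml. Substantial glial cytokine responses generally need tens to thousands of times more, and 0.1% serum supplies little of the LPS-binding protein and soluble CD14 that help cells detect traces. Its contribution should be negligible. Comparing each genotype with its own PBS wells accounts for baseline expression, and four independent preps give you real replication. Your number should be about right.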